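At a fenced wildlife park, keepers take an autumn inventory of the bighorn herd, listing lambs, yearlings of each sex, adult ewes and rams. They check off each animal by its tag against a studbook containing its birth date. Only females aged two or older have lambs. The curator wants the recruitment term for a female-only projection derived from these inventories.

Each inventory arises from A adult ewes, averaging R surviving lambs apiece, so the lamb count is L = R × A. If keepers judged age visually, yearlings of both sexes could inflate the ewe count, requiring a pooled denominator and doubled yearling females in the model. Studbook birth dates exclude that error, so R = L / A directly. With half the lambs female, recruitment is 0.5 × R × A. Next autumn's adults are the surviving yearlings and adults, so multiply their combined female total by 0.5 and next autumn's R.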